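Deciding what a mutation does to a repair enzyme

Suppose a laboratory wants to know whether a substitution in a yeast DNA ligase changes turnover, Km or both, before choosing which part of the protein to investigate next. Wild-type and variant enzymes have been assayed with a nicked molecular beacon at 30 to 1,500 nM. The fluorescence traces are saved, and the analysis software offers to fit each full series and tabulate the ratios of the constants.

The comparison depends first on finding the range in which the beacon reports faithfully. Concentrated beacon can respond late, making rates appear to fall. Fitting those points should bias Vmax and Km downward, and could disguise a raised Km as reduced turnover. An added inhibition term merely gives the artefact a Ki.

First, inspect both enzymes' raw traces, including wells at 300, 600 and 1,200 nM. Set a cutoff safely below any lag or downturn. About 300 nM is a provisional guide, with little evidence behind it and no confirmed mechanism.

Second, fill in the range beneath the cutoff. For a Km around 120 nM, use 11, 22, 45, 75, 110, 150, 190 and 225 nM in triplicate. Supply saturating ATP and about 1 nM enzyme, or less if the dilute wells deplete quickly.

Third, test any downturn independently. Ligate end-labelled, quencher-free substrate over the full range under matching conditions, stop early, and resolve it on a urea gel. Compare fraction ligated × substrate concentration, since the fraction alone declines with saturation. Inhibition deserves consideration only if these amounts fall. High beacon points may be retained if they lack a lag and agree with the gel.

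Fourth, calibrate with dilutions of nicked beacon and of sealed beacon, made with one continuous strand replacing the two short ones. Divide initial slopes by the sealed calibration slope minus the nicked one. Standards correct static signal loss but cannot be assumed to correct a delay.

Fifth, fit v = Vmax[S]/(Km + [S]) to the valid rates and calculate kcat = Vmax/[E]. Confirm that removing the highest retained concentration changes little, and report the exclusions with reasons.

Finally, compare the enzymes using confidence intervals. Twice Km yields only two-thirds of Vmax, so kcat is extrapolated and Km may be uncertain by roughly a third. Small differences will remain unresolved. If either Km approaches the cutoff, make the comparison with gel time courses.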